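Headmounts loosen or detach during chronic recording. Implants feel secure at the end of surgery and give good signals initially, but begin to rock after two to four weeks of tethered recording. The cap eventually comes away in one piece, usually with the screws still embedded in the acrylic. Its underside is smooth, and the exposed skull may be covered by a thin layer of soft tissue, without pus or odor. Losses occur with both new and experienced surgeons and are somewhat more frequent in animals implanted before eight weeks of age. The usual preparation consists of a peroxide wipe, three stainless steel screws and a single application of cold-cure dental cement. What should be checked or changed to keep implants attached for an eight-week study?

The likeliest problem is that the cement never bonded to the skull. Cold-cure acrylic barely adheres to bone, so the screws carry the entire tether load. Micromotion then causes bone resorption, and soft tissue grows underneath. The smooth underside fits this, while the absence of pus or odor makes infection less likely.

Make these changes, in order of priority:

1. Prepare a clean, dry surface. Scrape away all periosteum, rinse any peroxide off thoroughly because it impairs resin curing, and stop all bleeding. Lightly crosshatch the bone and let it dry.
2. Add an adhesive base. Etch as directed and cover the exposed skull and screw bases with C&B Metabond or Super-Bond. Build acrylic over it in thin layers, keeping it off skin and muscle. A light-cured dental adhesive with flowable composite is a good alternative when speed matters.
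3. Improve screw purchase. Drill undersized pilot holes in brief bursts with a sharp bit, since overheated bone resorbs later. Space screws widely, avoid sutures, and stop before stripping the threads or pressing on the brain. Add a fourth if there is room.
4. Reduce tether forces. Check that the commutator turns freely, counterbalance the cable, keep the cap low, and remove anything it can catch on. Support the headmount when plugging in.
5. Implant at ten weeks or older if the design allows. Younger skulls are thinner and still growing, so they depend more on the adhesive.

To check the cause, examine the next failure under a dissecting microscope. Enlarged, rounded screw holes with a continuous tissue layer indicate gradual loosening, whereas fresh fractures suggest snagging. Losses clustered at one station implicate its commutator. Culture any soft or discolored bone.

Pilot the changes in four to six tethered mice for at least five weeks, checking weekly for rocking and increasing movement artifact. Untether any animal with a loose cap and consult your veterinarian, since cementing over it rarely holds. If losses continue, consider implanted telemetry.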